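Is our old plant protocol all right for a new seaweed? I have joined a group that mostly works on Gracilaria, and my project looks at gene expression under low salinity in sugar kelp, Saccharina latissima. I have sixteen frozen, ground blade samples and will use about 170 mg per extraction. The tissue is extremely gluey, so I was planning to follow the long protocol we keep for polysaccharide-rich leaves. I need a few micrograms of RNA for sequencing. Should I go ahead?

Yes, assuming that it is the usual CTAB extraction with lithium chloride precipitation, go ahead.

That choice goes wrong when people apply it to agar-producing reds, such as your group's Gracilaria, just because they are rich in polysaccharide. Those seaweeds have relatively few interfering compounds, and a fast guanidine lysis with a silica column normally gets several times more RNA out of them.

Sugar kelp is a brown seaweed, so that concern does not apply. Browns contain phenolics and viscous alginate, which probably explain why columns perform poorly on them and CTAB does well.

Lyse the frozen powder in CTAB buffer, extract with chloroform without phenol, and precipitate with lithium chloride as your protocol directs. Treat the redissolved RNA with DNase. A yield of several micrograms is a reasonable expectation.

Results can shift with species and season, so do the normal check on three portions of a single powder before committing everything. If you get enough RNA, with a 28S/18S ratio of 1.0 or better and absorbance ratios near 2, carry on with the rest.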